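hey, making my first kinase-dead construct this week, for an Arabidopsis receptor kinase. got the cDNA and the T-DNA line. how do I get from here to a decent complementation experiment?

Build wild-type and two kinase-dead versions side by side, put each into the homozygous T-DNA line, and compare several independent lines with similar protein levels. Allow roughly eight to ten months to reach homozygous T3 seed, with a first answer in T1 or T2.

- Sow the mutant now. Genotype it, check that the full-length transcript is gone, and make sure you have a phenotype you can score reliably.

- Mutate the conserved lysine in the VAIK motif, found by alignment with BRI1 or BAK1. Lys-to-Glu is the usual choice for plant receptor kinases. Change the HRD aspartate, usually to Asn, for the second allele. Either change can also weaken ATP binding and so disturb non-catalytic functions, even in a folded protein. This varies between kinases, so check yours as below. Sequence the whole plasmid.

- Use the native promoter, usually about 2 kb upstream, since 35S can cause misleading rescue or dominant-negative effects. Put GFP or a small tag at the C terminus to spare the signal peptide, and remove the stop codon. Include an untagged wild type, because tags impair some receptors, including BAK1.

- Choose Basta, hygromycin or seed fluorescence according to what your T-DNA line already carries. SALK lines carry kanamycin resistance and SAIL lines usually carry Basta resistance.

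- Floral dip with Agrobacterium GV3101 in 5% sucrose and 0.02 to 0.05% Silwet L-77. If homozygotes are sickly or sterile, dip heterozygotes and genotype the offspring.

- Collect about 20 T1 plants per construct, keep lines segregating 3:1 in T2, and take three with comparable expression forward. Score them alongside wild-type plants and the untransformed mutant.

While the plants grow, check expression and membrane localisation in Nicotiana benthamiana, and compare autophosphorylation of the recombinant cytoplasmic domains to confirm that your mutants are inactive.

If only wild type rescues, kinase activity may be required. Before concluding that, titrate Mg-ATP against the recombinant domains by thermal shift or thermophoresis, and try another substitution if both mutants bind poorly. If either mutant rescues, the receptor may work as a scaffold. If nothing does, try the genomic sequence, as some genes need their introns. Design a genotyping primer within an intron, too, so your cDNA transgene isn't mistaken for the wild-type allele.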